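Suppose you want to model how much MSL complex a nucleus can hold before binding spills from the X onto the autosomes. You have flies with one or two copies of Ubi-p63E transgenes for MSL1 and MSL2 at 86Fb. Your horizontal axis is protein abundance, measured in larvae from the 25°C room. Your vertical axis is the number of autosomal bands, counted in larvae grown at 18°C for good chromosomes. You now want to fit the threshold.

That fit could put the threshold too low, because the larvae you scored may contain more protein than those you blotted. Forget the GAL4/UAS rule here: these Ubi-driven proteins can be more plentiful in the cold. Take both axes from the same sex and tissue at one rearing temperature. To check the existing data, blot glands from independent cool and warm cultures against twofold dilutions, and divide the normalized 18°C signal by the 25°C value. Measure that ratio yourself, since the evidence covers just one genotype and fixes no magnitude.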